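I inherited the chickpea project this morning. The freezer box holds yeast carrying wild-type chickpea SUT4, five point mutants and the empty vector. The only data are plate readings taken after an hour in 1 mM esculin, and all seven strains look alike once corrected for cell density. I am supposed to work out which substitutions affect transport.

I cannot rank mutants until the wild type gives a signal. SUT4 proteins tend to have low affinity, so 1 mM could hide a functional one completely. I will try 8 mM esculin at pH 5, which suits potato SUT4. Experience varies between labs, so I must check it against 1, 2 and 4 mM, each fully dissolved and with matched vector cells. Then 20 mM sucrose must suppress uptake more than glucose or sorbitol does. If the wild type never clears background, I will need radiolabelled sucrose before judging it.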